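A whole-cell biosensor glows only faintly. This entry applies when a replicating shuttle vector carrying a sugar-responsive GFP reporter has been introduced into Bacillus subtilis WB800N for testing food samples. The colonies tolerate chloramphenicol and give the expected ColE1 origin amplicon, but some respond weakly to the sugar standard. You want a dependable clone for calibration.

Most people repeat the PCR and then add more inducer. However, that PCR is positive even in untransformed WB800N, which has chromosomal pBR322-derived sequences: ColE1, bla, some tetA and an interrupted cat. Your vector can recombine with them, leaving resistant cells with few reporter copies or none. Instead, miniprep lysozyme-treated candidates and the parent, and compare their uncut and digested DNA with the vector stock. Keep clones showing free plasmid and the full fragment pattern, both missing from the parent. Dimness alone does not prove integration. Moving the reporter into KO7 avoids these remnants altogether.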